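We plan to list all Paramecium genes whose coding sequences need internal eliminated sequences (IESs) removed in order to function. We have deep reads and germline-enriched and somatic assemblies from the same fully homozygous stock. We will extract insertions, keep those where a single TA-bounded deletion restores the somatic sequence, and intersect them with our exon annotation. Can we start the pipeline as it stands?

The usual worry would be allelic insertions posing as IESs, but using one homozygous stock takes care of that.

I am more concerned that one fixed expectation decides what counts as real. Where a minority of true cases behaves differently, such a screen removes that minority systematically. People selecting cells engineered to express the clock repressor CRY1 face this: demanding extra protein can discard working clones, which may contain less, possibly because of feedback.

Your expectation is one element per alignment gap. Two IESs with only one or a few retained bases between them are reported as a single insertion. A cut between its outermost TAs takes out the spacer and a TA that should remain, so the candidate generally fails. Such pairs do occur in exons, and a gene with no other coding IES would wrongly be classed as independent of excision.

Add a second pass before the exon intersection. Save the failed insertions, and find somatic positions with excess read-alignment ends, reassembling locally where only reads detect a site. Test both groups as tandem pairs, with spacers from one base up to the shortest spacing your aligner reliably resolves. Each part should be TA-bounded and at least about 26 bp, counting one TA, and removing both must give the somatic sequence exactly. This splitting is unbenchmarked, so require reads across the spacer and outer junctions before adding a gene to your list.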